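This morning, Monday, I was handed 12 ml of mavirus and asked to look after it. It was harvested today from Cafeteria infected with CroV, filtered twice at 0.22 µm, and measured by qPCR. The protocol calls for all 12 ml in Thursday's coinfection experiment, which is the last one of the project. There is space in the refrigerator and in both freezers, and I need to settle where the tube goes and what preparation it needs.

The usual choice is refrigeration, whose weakness is that it offers no assured long-term supply. If we needed this virophage next year, I would freeze cloned cells carrying it in their genomes, since free particles reportedly do not stay infectious through freezing.

However, the entire tube will be used in three days. That is comfortably inside the customary two weeks, although that limit is a working practice and not a measured shelf life. I'll date the tube, keep it at 4 °C, and mix it gently before Thursday's inoculation.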